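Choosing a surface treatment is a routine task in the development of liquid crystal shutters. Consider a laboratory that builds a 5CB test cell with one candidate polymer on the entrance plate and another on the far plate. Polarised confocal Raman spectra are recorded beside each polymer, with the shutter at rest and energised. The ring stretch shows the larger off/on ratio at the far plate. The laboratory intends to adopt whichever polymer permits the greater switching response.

The polymers cannot yet be ranked, because they were observed through different thicknesses of liquid crystal. Energising the cell alters the refractive index along the light path, changing the focus and the signal collected. The effect is depth dependent and can be large enough to create an apparent winner between equivalent coatings.

A fair ranking uses two bands from each spectrum: the ring stretch near 1605 cm⁻¹, S, and the polarisation-insensitive band at 625 cm⁻¹, N. The constancy of N is first verified by rotating the polarisation on a well-aligned, untwisted specimen. The response beside each coating is then R = (S_off/N_off)/(S_on/N_on), which strips out the optical factor N_off/N_on. Its uncertainty must incorporate the reference measurements.

A coating is preferred on this evidence only when its advantage remains in R and exceeds that uncertainty. Resting S/N should be inspected separately, since better initial alignment can also raise R. When the values agree, the choice should rest on other properties, such as durability, although differences confined to an unresolved surface layer remain possible.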